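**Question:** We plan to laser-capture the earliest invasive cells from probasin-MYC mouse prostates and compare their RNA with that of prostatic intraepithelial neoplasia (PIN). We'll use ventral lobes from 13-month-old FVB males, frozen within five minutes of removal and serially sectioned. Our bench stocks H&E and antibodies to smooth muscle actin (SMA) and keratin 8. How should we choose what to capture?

**Best answer:** RNA decay during collection is the usual worry, but your quick freezing covers that. I'd think harder about recognising the end of a process with several steps. An early sign also picks out everything that stalled afterwards. In fruit flies, the actin cones that separate bundled sperm can travel normally without wrapping each sperm in membrane, so watching them overstates success.

Your tempting early sign is a missing muscle sheath, and following it would dilute your invasive RNA with confined cells. Pre-invasive cribriform lesions, whose cells bridge the lumen, often lose nearly all SMA while keeping basal cells.

Stain adjacent guide sections with H&E, for SMA, and for keratin 5 or p63. Keratin 8 marks both stages. Label a capture unequivocally invasive only if it infiltrates and completely lacks basal cells on two levels. Search the cribriform borders, where microinvasion begins, and expect less nuclear atypia there than in PIN.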